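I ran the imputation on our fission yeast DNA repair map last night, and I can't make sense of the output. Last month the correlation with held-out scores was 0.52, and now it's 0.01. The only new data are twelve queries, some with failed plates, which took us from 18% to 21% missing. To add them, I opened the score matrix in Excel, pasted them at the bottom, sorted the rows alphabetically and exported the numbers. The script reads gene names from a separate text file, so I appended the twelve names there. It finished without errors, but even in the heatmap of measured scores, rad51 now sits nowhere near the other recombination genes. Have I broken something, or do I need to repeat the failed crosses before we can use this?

You've almost certainly put the gene names out of step with the rows, which is fixable without new crosses. You sorted the matrix, but the names file still has the old order with twelve added at the end. That explains why rad51 is misplaced even in the measured scores, and going from 18% to 21% missing wouldn't erase the correlation.

To confirm it, compare the row the script now calls rad51 with last month's rad51 row. The measured values should be identical, and I expect you'll find them at rad51's alphabetical position instead.

Keep copies of the current files, then repair it like this:

- If the spreadsheet has names that were sorted along with the scores, export both from that sheet. Sorting the text file separately is risky, because programs can order gene names differently.
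- If it doesn't, or you may have sorted only some columns, return to last month's matrix and append the twelve queries in the names file's order, checking that their array columns match.
- Regenerate the held-out set, since any saved row numbers will now point to different genes.

On rerunning, rad51 should rejoin genes such as rad54, rad55 and rad57, and the correlation should return to around 0.5. If it doesn't, run last month's files alone. If those still give about 0.52, check the new export for a shifted header or blanks turned into zeros, then add the new queries back a few at a time.

Make sure the failed plates are recorded as missing, since absent colonies can otherwise score as strong negatives. I'd leave out any query missing more than about half its scores, and repeat those crosses only if you need that gene. For future additions, keep the names in the matrix's first column and have the script merge by systematic ID.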